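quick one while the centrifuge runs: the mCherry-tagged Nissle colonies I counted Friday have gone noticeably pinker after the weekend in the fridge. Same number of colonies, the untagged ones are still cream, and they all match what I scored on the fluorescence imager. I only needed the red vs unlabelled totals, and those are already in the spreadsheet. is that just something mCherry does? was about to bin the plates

Yes, that's normal. mCherry matures fairly slowly and is very stable, so protein made before Friday keeps turning red in the fridge even after growth stops. Your counts match the imager and the totals are saved, so go ahead and bin the plates in the usual biological waste.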